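A pharmacologist who sees no change in the messenger cAMP will naturally assume that the receptor is doing nothing. But some receptors drive two pathways at once, one raising cAMP and the other lowering it. Disable either pathway, and the activity of the other comes into view.

Now take kidney cells missing the protein Rac1. Their contraction regulator, RhoA, is overactive, but only shortly before division. Grind up a whole culture and it can seem normal, because most cells are at other stages. So a total can lose a signal in two ways, by opposition and by dilution.

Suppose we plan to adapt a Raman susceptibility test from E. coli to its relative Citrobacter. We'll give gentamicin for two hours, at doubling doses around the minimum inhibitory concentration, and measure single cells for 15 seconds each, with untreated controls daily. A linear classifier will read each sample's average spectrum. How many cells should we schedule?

Notice that we too are relying on a total, and it will understate any change that its contributors don't make together. In E. coli near this dose, some cells gain nucleic-acid signal and lose protein signal, while others do the reverse. There are your two pathways. Others look unchanged, and there are your cells at the wrong stage. If Citrobacter does likewise, susceptible samples will look too resistant however many cells we average. For this species, that is only a suspicion.

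So schedule a pilot first. We needn't block or synchronise anything, because the microscope already separates the contributors. Subtract the same-strain, same-day control mean from each spectrum, run principal component analysis, and plot histograms of the leading scores. If treated cells move one way, averaging may serve. If they spread to both sides, train a radial-kernel support vector machine, classify each cell, and take a majority vote. Five treated cells and five controls can suffice in E. coli, but find your own number by subsampling both groups until votes are reliable on held-out days.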